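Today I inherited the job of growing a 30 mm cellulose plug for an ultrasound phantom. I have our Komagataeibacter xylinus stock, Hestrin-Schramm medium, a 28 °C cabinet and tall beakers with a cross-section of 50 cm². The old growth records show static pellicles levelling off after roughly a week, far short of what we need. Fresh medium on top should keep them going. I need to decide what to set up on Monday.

New cellulose forms where liquid meets air. If a feed submerges my floating pellicle, as even 1 mm daily can, I will get a separate sheet above it. I must therefore anchor the first one. I will fix stainless mesh level at the initial meniscus, let cellulose grow into it, then add 5 mL daily. I want 1 mm openings, because 0.2 mm will not grip and 2 mm retains more at harvest. That size rests on limited qualitative evidence, so I will check attachment and peeling loss myself.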